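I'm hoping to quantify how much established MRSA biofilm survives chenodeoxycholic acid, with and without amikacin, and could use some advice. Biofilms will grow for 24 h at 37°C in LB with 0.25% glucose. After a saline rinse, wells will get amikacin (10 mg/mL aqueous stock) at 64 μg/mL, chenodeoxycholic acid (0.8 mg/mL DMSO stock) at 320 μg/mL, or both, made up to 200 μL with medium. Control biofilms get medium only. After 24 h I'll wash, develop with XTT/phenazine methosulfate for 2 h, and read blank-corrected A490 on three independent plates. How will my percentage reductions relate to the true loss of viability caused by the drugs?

The stock volumes matter here. Reaching 320 μg/mL chenodeoxycholic acid from 0.8 mg/mL takes 80 μL in each 200 μL well, so those wells will contain 40% DMSO. Amikacin needs only 1.28 μL of aqueous stock, and your controls contain no solvent.

DMSO is usually tolerable at around 1%, but 40% for 24 hours is well above the level that stops staphylococcal growth and is likely to damage cells and loosen the biofilm. It also replaces 40% of the medium, while your controls continue growing in full-strength broth. Washing and blank correction will not undo this. The solvent alone could remove much or most of the signal, and could alter amikacin uptake, making the combination uninterpretable too.

A second limitation is that XTT measures the reducing activity of cells still attached. Suppressed survivors and living cells that wash away both count as losses, so even a properly controlled reduction is not a percentage killed.

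As planned, your reductions for chenodeoxycholic acid and the combination will probably greatly overstate the loss caused by the drugs, and both may sit near the assay floor. Amikacin alone remains interpretable as a change in attached metabolic activity. Adding a 40% vehicle control would reveal the problem but probably leave little range for measuring a drug effect. Instead, make a 32 mg/mL stock and add 2 μL per well, giving 1% DMSO, and check that it stays dissolved in the medium. Match that 1% in every group, calculate reductions against the vehicle control, and use colony counts from dispersed biofilms and their supernatants to establish survival.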